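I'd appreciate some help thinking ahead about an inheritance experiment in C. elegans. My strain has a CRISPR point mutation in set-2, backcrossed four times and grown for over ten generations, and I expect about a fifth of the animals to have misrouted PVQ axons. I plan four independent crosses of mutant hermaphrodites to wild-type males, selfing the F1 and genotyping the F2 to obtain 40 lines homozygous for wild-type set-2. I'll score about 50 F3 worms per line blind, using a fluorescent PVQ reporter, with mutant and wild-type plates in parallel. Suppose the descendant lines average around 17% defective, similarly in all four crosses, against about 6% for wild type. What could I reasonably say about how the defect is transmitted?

Forty lines of 50 worms give 2,000 animals, with about 340 defective against 120 expected at the wild-type rate. The descendants thus retain 11 of the mutant's 14 percentage points of excess, or roughly 80%. Any alternative explanation has to supply that much.

One candidate is a background mutation. Four backcrosses leave roughly a 6% chance of retaining any given unlinked variant, while tightly linked variants would mostly be discarded with the mutant set-2 allele during F2 selection. Even if an unlinked recessive variant survived and caused the entire parental defect, only three eighths of the F3 would be homozygous, giving about 11% defective. A fully dominant one would reach five eighths, giving about 15%. The latter is closer, but it requires an unlikely variant to explain the whole phenotype. Either would also leave a quarter of the lines at the wild-type rate. Individual lines are noisy, at about five percentage points either way, but a distinct group near 6% would be a warning. Agreement among crosses helps less here, because all share the same parental strain.

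Another candidate is simple maternal carryover. The F1 already has a functional allele, and the F3 develop from genetically wild-type mothers. Any protein or unamplified RNA from the original mutant would be diluted at least hundreds of times per generation, whereas the excess defect has fallen by only about a fifth. Passive carryover cannot plausibly account for that.

The reasonable conclusion is that the defect persists into the F3 in animals that, like their mothers, lack the mutation, which supports transgenerational epigenetic inheritance from a set-2 mutant ancestor. A background variant is an unlikely explanation, especially if the lines are broadly elevated. The experiment does not identify the carrier as histone methylation or small RNA, establish paternal transmission, or show how long the effect lasts. Those need pathway tests, reciprocal crosses and later generations.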